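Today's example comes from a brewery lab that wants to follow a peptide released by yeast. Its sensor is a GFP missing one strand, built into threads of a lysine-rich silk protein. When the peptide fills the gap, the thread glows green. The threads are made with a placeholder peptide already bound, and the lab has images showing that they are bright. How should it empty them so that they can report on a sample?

The usual answer is acid with little salt, which helps repel the peptide but can leave the threads permanently dark. On neutralization, negative residues around the empty pocket apparently stick to the positive scaffold, blocking rebinding. So screen that attraction with 1.0–1.25 M NaCl during both stripping and refolding. Expect 0.5 M to be too little and 1.5 M to leave high background. That window rests on limited evidence from Ultrabithorax protein fibers, so for silk, try 0.5–1.5 M in 0.25 M steps and keep whichever gives the best fluorescence ratio with and without fresh peptide.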